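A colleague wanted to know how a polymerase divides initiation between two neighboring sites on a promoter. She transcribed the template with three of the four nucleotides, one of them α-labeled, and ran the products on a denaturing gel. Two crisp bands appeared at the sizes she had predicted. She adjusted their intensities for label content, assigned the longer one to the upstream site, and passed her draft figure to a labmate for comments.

The figure shows the most that the upstream site could contribute, and the true contribution could be zero. Polymerase can get past a missing nucleotide by misincorporating or by using traces in the other stocks. It then halts at the next position requiring that nucleotide, giving an equally crisp band that may match the upstream product. The assignment needs the following work.

1. Calculate p − s for each start s and each of the first few stops p. Lengths coincide when two stops have the same spacing as the starts. If no plausible products coincide and the gel resolves them, her assignment stands.

2. Add a lane with all four nucleotides. Short bands unaffected by omission are probably abortive. Omission-lane bands longer than every first-stop product show leakage, but their absence does not rule it out.

3. Identify the 5′ ends, which matters most. Run separate reactions with each start's γ-32P nucleotide, leave out phosphatase, and include inactive enzyme to check for kinase labeling. Downstream label in the longer band demonstrates read-through. Upstream label there still allows a mixture, while its absence could reflect label dilution or missing cellular factors. If the starts share an initiating nucleotide, use primer extension on longer transcripts instead.

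4. Correct the amounts. Take r as the long-to-short ratio with the downstream γ label. In an otherwise identical body-labeled reaction, divide the short band's signal by its labeled phosphate count to get S. Then downstream RNA is D = S(1 + r), and upstream RNA is U = (long-band signal − rSn)/m, with n and m the labeled phosphate counts of the read-through and upstream products. The upstream fraction is U/(U + D), assuming similar turnover and negligible further read-through.

5. Try purer nucleotides and shorter incubations, which should reduce the longer band's share if it comes from leakage.

Meanwhile, the caption should give a range from zero to her present estimate.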